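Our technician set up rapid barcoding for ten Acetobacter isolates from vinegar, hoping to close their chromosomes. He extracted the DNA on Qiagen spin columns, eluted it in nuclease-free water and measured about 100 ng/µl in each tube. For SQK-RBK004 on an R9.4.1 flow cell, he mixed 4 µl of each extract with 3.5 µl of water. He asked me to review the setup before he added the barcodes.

The setup is correct. Extract volume becomes a concern when DNA is in Qiagen EZ1 elution buffer, which reportedly inhibits rapid library preparation above 2 µl, possibly because of sodium azide. In that case it is sensible to stop at 2 µl and accept less DNA. These samples were eluted in water, so the extract may occupy as much of the 7.5 µl as it needs to. Dividing 400 ng by 100 ng/µl gives the 4 µl he used. He should add the barcodes and continue with the standard protocol.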